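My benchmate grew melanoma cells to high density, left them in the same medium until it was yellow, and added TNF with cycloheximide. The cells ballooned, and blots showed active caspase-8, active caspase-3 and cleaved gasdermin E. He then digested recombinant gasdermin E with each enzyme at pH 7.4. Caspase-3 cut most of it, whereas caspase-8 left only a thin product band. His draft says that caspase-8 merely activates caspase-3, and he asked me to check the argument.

The yellow medium is the clue, because phenol red turns that color in acid. His cells may have been acidic inside, while both digests ran at pH 7.4. Caspase-8 is a weak gasdermin E protease at that value but a distinctly better one at 6.5. Since it shares Asp270 with caspase-3, his cell blot fits either enzyme.

I advised repeating the digest at pH 7.4, 7.0 and 6.5, using 2 µM gasdermin E with and without 100 nM caspase-8. He should compare the proportion cut after 0, 30 and 120 minutes at 37 °C. Any product at 6.5 should vanish with a caspase inhibitor or the D270A mutant.

Medium color cannot give cytosolic pH, so he must measure that during treatment and match his buffer to it. He should also knock down each caspase separately under the same crowded conditions. Caspase-8 seems able to work without caspase-3 in acidified cells, though this is not firmly established. If his fragment persists without caspase-3 and disappears without caspase-8, the draft needs revising.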